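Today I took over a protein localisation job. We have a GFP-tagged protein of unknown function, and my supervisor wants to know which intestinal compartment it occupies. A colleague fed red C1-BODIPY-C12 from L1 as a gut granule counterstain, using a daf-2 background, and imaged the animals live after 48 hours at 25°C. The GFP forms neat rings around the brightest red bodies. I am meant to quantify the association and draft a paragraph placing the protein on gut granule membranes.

Two days at 25°C means that these daf-2 animals should be newly formed dauers, which changes how I read the counterstain. It would highlight gut granules in an L4, but here the brightest bodies are expected to be mostly lipid droplets. We may have a droplet surface protein. No association score can tell me which organelle is inside a ring.

I will confirm dauer morphology, then cross glo-4 into the reporter strain to remove gut granules. Both strains must be imaged on dauer day 0 with identical feeding and acquisition. Should the red bodies and their rings stay, a gut granule location becomes unlikely. Should the red bodies go, my colleague's reading was probably right.

For direct support, I can see whether CGI-58::GFP surrounds the red bodies in a separate strain, and whether they float in the triglyceride-rich layer after I ultracentrifuge a lysate. That is worth doing, since the dauer assignment rests on little evidence. For now, my draft will say only that the protein surrounds dye-labelled structures that are probably droplets.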